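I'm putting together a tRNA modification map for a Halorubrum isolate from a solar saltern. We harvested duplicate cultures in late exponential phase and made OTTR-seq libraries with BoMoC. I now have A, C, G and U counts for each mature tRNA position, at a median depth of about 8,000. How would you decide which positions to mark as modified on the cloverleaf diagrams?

The customary rule marks anything over 5% misincorporation, but it would crowd your cloverleaves with false G and C calls. Those bases make up most of the tRNA, and their background often exceeds that level. At 8,000 reads, noisy unmodified sites can also beat a base-specific significance test in both cultures.

Instead, reserve solid circles for high-confidence sites with **rates above 10% at G/C or above 5% at A/U**, plus adjusted p < 0.05. Draw weaker significant sites as open circles, meaning moderate confidence.

To get p, evaluate BetaCDF(t; k + 1, n − k + 1), where k is the non-reference count, n is coverage, and t is the 75th-percentile rate for that reference base. Follow with Benjamini–Hochberg correction.

Before drawing, remove the recurring shadows that known maps reveal near strong modifications or short repeats, without discarding sites merely for being adjacent. Check that m¹G37 appears. These cutoffs are empirical starting points, so inspect log-scaled rates per base and tighten them if unexpected G/C calls pile up just over the line.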